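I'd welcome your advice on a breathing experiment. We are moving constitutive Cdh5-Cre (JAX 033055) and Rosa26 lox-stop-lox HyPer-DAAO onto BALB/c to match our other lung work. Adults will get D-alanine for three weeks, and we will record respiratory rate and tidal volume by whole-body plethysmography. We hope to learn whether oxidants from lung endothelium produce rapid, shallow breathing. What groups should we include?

Your readout is shaped by vagal sensory neurons, including those in the nodose ganglion. On C57BL/6, this cross expresses the enzyme in nearly all nodose and lumbar dorsal root ganglion (DRG) neurons. Anticipate that on BALB/c, but verify it, since neuronal damage could masquerade as a lung vessel effect.

1. Add the same allele with Tie2-Cre (JAX 008863) on BALB/c, with Cre-negative littermates for each cross. On C57BL/6, it shows no detectable DRG neuron expression, but nodose sparing is uncertain even there.
2. Stain nodose ganglia and DRG from untreated adults for HyPer, NeuN and CD31. Require labeled vessels and clean Cre-negative allele carriers. If both drivers label neurons, validate another before continuing.
3. Check enzyme activity in lung vessels of both crosses, then dose and record identically.

Altered breathing with Cdh5-Cre alone implicates neurons, without clearing vessels entirely. If both crosses respond and Tie2-Cre spares those neurons, present the result as supporting an endothelial cause, noting that blood cells may also be targeted.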